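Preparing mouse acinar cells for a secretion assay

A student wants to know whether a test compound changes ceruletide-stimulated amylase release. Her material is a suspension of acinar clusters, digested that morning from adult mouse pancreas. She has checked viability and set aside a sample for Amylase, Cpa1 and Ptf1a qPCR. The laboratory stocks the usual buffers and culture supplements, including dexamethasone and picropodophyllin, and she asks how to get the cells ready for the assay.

Acinar cells need their identity restored when expansion has turned them into duct-like organoids. Such cultures receive 10 µM dexamethasone and 0.2 µM picropodophyllin in differentiation medium for days 0–4, followed by four days without either, because the drugs start redifferentiation but later restrain enzyme expression.

These clusters were in the pancreas a few hours ago. They have never been expanded and still have their acinar program, so they need no drug pulse. The student should run the ordinary assay on the same day.

Wash the clusters gently and let them recover for about 30 minutes at 37 °C in oxygenated physiological buffer containing albumin and trypsin inhibitor. Divide them evenly, add the compound or its vehicle, and stimulate for 30 minutes across a range of ceruletide concentrations, including none. Separate the cells from the supernatant, lyse them and measure amylase activity in both fractions.

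Percent release is 100 × supernatant activity / (supernatant activity + cell activity). Subtract the matching unstimulated value, compare the curves, and repeat with preparations from other mice.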